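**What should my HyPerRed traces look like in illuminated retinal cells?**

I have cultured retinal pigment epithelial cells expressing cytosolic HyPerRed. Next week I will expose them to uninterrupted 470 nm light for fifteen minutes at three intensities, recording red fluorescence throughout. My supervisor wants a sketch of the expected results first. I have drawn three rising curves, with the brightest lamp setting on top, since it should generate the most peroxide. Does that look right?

**Best answer**

I would redraw them going down, with the brightest setting at the bottom. Although HyPerRed emits red, blue light bleaches it. Oxidation can at most roughly double its brightness, while bleaching accumulates throughout the exposure. At sunlight-like intensities, sketch about two flat minutes at 1.0, then a decline that steepens with lamp power, even as peroxide builds up.

To see the peroxide, also prepare cells expressing HyPerRed-C199S, which does not respond to it. Record them at all three intensities with identical settings and timing. For both probes, divide each cell's median fluorescence by its value before illumination to get f(t). Then calculate R(t) = f_sensor(t)/mean[f_C199S(t)], always matching time and intensity. Wherever the sensor fades less than the control, R exceeds 1, so your rising curves belong on this second plot. Don't substitute a decay fitted to the sensor itself, because the fit would swallow real signal.

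The expected shape rests on limited evidence from yeast, and dim light may allow a raw increase, so check it with a pilot dish.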